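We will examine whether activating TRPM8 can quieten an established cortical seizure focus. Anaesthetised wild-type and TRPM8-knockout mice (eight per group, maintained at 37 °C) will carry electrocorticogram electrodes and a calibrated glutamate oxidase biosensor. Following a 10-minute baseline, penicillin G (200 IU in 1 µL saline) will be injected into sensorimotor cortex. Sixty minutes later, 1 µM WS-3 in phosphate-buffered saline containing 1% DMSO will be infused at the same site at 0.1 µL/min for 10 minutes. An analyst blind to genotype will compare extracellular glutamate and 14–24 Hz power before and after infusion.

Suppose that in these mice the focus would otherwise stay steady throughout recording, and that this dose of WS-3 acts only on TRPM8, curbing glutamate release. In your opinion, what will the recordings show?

My first question is whether the sensor will behave in a seizure focus as it did during calibration. Glutamate oxidase electrodes are characterised in oxygenated buffer and rely on oxygen to make the peroxide they detect. Seizing cortex can run short of it, but at micromolar glutamate the sensor needs little, so serious distortion would take marked hypoxia. Quietening the focus should also restore oxygen, which would slightly understate a glutamate fall. The electrocorticogram has no such dependence.

Next I wonder about the vehicle. A microlitre containing 1% DMSO could briefly dilute local glutamate or alter excitability. To hide the drug effect, though, it would have to suppress the focus almost completely or excite it strongly, and neither is likely with slow delivery and dilution into tissue. The knockouts receive the same solvent and volume, so vehicle alone should not create a genotype difference in the response.

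Given a steady focus and a selective drug, I expect extracellular glutamate and 14–24 Hz power to fall in wild-type mice during and shortly after infusion, with fewer or smaller discharges, though not necessarily a return to baseline. Knockouts should stay near their elevated pre-infusion levels, apart from perhaps a small, transient infusion dip. The larger fall in wild types is the TRPM8 effect.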